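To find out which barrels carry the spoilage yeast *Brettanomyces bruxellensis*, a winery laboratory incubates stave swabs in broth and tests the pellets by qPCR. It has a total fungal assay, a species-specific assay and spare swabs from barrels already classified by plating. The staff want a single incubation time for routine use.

Each yeast grows on its own schedule, so total signal is T(t) = B(t) + R(t), where B is the target's contribution and R is everything else. When R greatly exceeds B, T flattens as soon as R does, even if B is still multiplying. It follows that B must be measured directly, in samples that contain it. Sample known-positive broths from time zero until well beyond the total plateau, and plot their species-specific signal separately from the negatives. Harvest when the positive curve is highest and clearly above the negative one.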